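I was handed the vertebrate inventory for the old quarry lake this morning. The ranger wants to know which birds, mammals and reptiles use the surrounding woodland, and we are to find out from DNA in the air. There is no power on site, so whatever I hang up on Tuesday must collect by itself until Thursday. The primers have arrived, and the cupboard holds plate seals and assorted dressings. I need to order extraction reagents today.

Trapped DNA only counts if it extracts and amplifies cleanly, so I cannot choose by stickiness. That rules out the seals, which give multiple off-target bands that changing kits or primers is unlikely to cure. I will hang dry sterile cotton gauze and extract each piece whole with DNeasy Blood & Tissue. Paraffin dressings would probably cost me about half my taxa, and so could cotton with a different kit, so I will accept no substitute on today's order. This pairing has had little field testing, and I can check it by hanging equal-sized dressings side by side.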